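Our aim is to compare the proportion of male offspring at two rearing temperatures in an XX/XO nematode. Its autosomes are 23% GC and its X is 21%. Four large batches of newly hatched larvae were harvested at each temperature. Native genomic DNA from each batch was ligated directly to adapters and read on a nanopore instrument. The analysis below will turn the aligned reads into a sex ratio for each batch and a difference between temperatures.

The conventional depth formula suits these libraries. An X that is slightly richer in AT can lose substantial coverage during PCR, making females resemble a mixed population and requiring a measured female baseline. Our molecules were sequenced directly without being copied, so that cause is absent and we will take the female ratio as 1.

For each batch, we will keep confident primary alignments and divide mean X depth by mean autosomal depth over uniquely mappable regions. With that ratio as R, the proportion of males is 2(1 − R). A ratio of 0.90, for instance, would mean 20% males. We assume that hatchlings of both sexes supply similar amounts of DNA.

We will report the difference between temperature means with a 95% confidence interval, treating batches as the replicates.

Because findings on coverage bias vary from one laboratory to another, standard quality control will include viewing depth by scaffold and by GC content to confirm that it is even within each chromosome. No baseline adjustment is planned.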